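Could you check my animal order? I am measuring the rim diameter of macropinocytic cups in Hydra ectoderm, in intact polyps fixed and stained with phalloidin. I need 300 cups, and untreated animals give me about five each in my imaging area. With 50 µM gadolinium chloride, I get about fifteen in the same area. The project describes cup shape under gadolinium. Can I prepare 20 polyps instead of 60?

Divide your target by the treated cup yield: 300/15 gives 20 polyps, so go ahead. Savings from gadolinium become unsafe when someone uses cup counts to predict dextran-filled vesicles, because cups can accumulate without completing engulfment. You are measuring the cups themselves, and your yield comes from that same stage, stain and preparation. A cup has a rim to measure whether or not it would later have closed, and gadolinium does enrich cups in intact animals. Keep the dose and imaged area the same, and spread the polyps across independent preparations as usual.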